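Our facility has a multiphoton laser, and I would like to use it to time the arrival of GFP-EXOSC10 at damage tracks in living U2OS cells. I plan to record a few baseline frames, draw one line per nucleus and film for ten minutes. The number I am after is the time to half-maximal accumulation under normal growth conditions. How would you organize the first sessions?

Take your timing from drug-free cells, and use the first session to see whether their tracks are measurable, alongside a dish given 40 nM actinomycin D for 1 h.

The reason for that second dish comes from HeLa cells that are BrdU-sensitized, irradiated at 365 nm and immunostained. There, endogenous EXOSC10 is so nucleolar that stripes are hard to image, and this pretreatment moves it to the nucleoplasm and makes them more prominent. Simply filming could leave you with a similarly faint track. However, you have a tagged protein, another cell line and another laser, so you need to find out whether either the difficulty or the benefit carries over.

1. Choose cells with similar, modest GFP expression and note how nucleolar the signal is.
2. Give one dish vehicle and the other the drug for the hour before irradiation. Keep to the low dose, which mainly targets RNA polymerase I. In HeLa, blocking polymerase II cuts recruitment.
3. Draw tracks through the nucleoplasm and film both dishes with matching settings, keeping unirradiated neighbours in the frame.
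4. Fix at 30 min and stain γH2AX to confirm the tracks and compare damage signals.
5. Try less drug if γH2AX is elevated or the released protein fails to form tracks. Go a little higher only if GFP stays in the nucleoli.
6. Subtract background, divide track intensity by undamaged nucleoplasmic intensity in each frame, and normalize to baseline. Read off when the rise reaches half its maximum, filming longer if it is still climbing.

Actinomycin D could change the kinetics, so a treated curve cannot substitute for the normal one. If vehicle tracks are clear, drop the drug. If only treated tracks are clear and γH2AX is unchanged, report their timing as that of pretreated cells, and devote the next session to improving detection in the drug-free control.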